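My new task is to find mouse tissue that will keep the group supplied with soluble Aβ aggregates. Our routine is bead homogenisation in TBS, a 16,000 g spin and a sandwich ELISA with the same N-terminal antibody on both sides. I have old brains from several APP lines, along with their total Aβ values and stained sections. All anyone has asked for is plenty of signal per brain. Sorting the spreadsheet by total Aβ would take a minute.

Before sorting anything, I should ask what stays in the tube at this speed. Compact cores will mostly go down. Loose deposits probably get dispersed by the beads and remain in the liquid. So a line whose Aβ aggregates quickly into diffuse plaques might be my best supplier, even with a low total and few small oligomers. The stained sections are a better starting point than the spreadsheet.

That idea has little direct testing behind it, so I will make a trial extract of each line under identical conditions. My score will be supernatant volume times the dilution factor that reaches our target signal. I will also spin a portion at 100,000 g and calculate the fraction lost, 1 − C100/C16, from the two concentrations.

If most of the signal pellets, I have a suspension, which needs mixing during dispensing and no extra clearing spin. Should anyone later want material that survives 100,000 g, I will choose again, because the compact-plaque lines may then come first.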